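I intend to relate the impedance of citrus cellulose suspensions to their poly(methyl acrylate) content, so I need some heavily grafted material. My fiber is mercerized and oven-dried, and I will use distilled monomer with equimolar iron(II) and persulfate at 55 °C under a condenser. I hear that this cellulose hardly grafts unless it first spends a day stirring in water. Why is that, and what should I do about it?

The effect is real: expect over 80% mass gain with the soak and around 2% without. Its cause has not been pinned down. Water might swell the fiber and uncover reactive sites, or stirring might just wet the powder and separate clumps.

You can make your samples without settling that. Stir 0.5 g slowly in 100 mL of water for 24 h at room temperature, then graft in the same liquid. Degassing adds nothing under your conditions, and halving the iron reduces the gain. Soak every batch for the impedance series, and leave your chemistry unchanged.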